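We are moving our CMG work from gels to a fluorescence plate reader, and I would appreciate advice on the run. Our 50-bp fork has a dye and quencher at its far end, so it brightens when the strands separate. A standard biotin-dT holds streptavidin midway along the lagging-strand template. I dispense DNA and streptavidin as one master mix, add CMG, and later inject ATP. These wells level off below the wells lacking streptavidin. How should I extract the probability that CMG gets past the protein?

The plateau ratio will not give you that probability yet. A fork that never acquired CMG is just as dark as one on which CMG stopped. Your master mix puts a large protein near the entry site before loading, which can lower the amplitude by around half. The reader also cannot tell whether a bright molecule kept its protein, and streptavidin tends to leave this type of biotin while the DNA is double-stranded.

First, secure the attachment. Switch to traptavidin or a PEG4-linked biotin. Incubate the bound duplex with free biotin, without CMG, for a full read at the reader's temperature, and assess retention on a gel. A single-stranded test piece would overstate stability. Use gel shifts to establish a saturating dose and binding time too.

Second, and most importantly, split up the master mix. Give about 5 nM bare fork two hours at 37°C with 50 nM CMG and 0.1 mM ATPγS in sealed wells. Dispense traptavidin afterward, allowing perhaps 5–10 minutes. Prepare comparison wells that receive it before CMG, and others that receive buffer.

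Third, equilibrate at 30°C and inject ATP to about 2.5 mM, together with excess biotin and single-stranded competitor to prevent further loading. Subtract matched enzyme-free traces, and normalize to fully separated strands with and without traptavidin.

Fourth, compare amplitudes and timing. A low plateau found only with early traptavidin points to loading, with steric hindrance the likely but unproven explanation. Estimate passage by dividing the late-addition amplitude by the buffer-control amplitude. If the curve is delayed, measure melting with and without protein, since a stabilized duplex also slows unwinding.

Finally, validate the signal. Stop a sample with buffer containing 0.5% SDS, 20 mM EDTA and micromolar competitor, and run it unheated on a native gel. With the dye on the biotinylated strand, bypass gives a protein-shifted product. A leading-strand version should remain largely dark.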